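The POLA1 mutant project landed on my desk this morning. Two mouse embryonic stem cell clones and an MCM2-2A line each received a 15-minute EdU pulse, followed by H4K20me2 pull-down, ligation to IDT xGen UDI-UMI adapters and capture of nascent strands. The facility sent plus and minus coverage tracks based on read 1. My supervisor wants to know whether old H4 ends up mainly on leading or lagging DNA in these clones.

With that kit, my score should be (R − F)/(R + F), where R is the minus track and F the plus. These adapters reportedly return the strand opposite the nascent one in SCAR-seq, so the familiar F-minus-R version would hand my supervisor the reverse conclusion. I'll ask whether the facility already switched the tracks, as two flips cancel.

I haven't seen the inversion tested directly, so MCM2-2A goes first. Its known leading bias must plot negative left of initiation zones and positive right. Only then will I interpret POLA1.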